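Dear student,

A quick glance at automated pollen counts could convince you that one grapevine has better pollen than another, when it merely has more stained blobs. These are probably expelled cytoplasm, and the software scores them as viable grains unless its size limit excludes them.

Similarly, bone grafts grown in gel can seem full of fat because they contain round spaces. Some are probably just residual gel, and fail to stain for fat. Both errors come from letting a shape certify what an object is, which overstates the thing being sought.

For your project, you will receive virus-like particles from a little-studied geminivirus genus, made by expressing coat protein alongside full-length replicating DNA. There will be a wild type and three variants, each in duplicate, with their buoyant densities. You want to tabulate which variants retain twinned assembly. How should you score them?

Your counterpart of the blob or gel pocket is the double, two isometric shells sitting together. In better-known relatives, protein that cannot build the geminate interface can still make abundant doubles that band like wild type. For your genus this remains a suspicion, but it could put a defective variant in the normal column.

The feature to check is the join. Establish its appearance in negatively stained wild type, using class averages if necessary, then score identically handled samples blind. Keep rounded doubles, singles and doubtful particles in separate columns, and enter a pair as geminate only when a straight boundary runs across its whole width.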